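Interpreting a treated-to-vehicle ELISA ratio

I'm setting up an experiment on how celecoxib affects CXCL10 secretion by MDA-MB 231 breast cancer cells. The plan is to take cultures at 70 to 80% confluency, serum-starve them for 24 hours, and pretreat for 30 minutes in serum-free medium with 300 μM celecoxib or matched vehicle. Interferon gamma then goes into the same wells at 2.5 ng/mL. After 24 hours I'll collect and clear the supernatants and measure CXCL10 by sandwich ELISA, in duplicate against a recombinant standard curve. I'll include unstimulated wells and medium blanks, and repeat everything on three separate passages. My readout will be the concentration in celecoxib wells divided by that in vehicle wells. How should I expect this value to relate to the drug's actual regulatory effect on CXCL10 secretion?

The obvious reading is that a ratio below 1 means celecoxib suppresses CXCL10 secretion, and a ratio above 1 means it enhances it. Enhancement is plausible, because prostaglandin E2 can restrain interferon-induced chemokines and celecoxib blocks its synthesis.

However, CXCL10 in the supernatant also depends on how many cells are alive and for how long. A small loss of cells would only shift the ratio modestly, but the loss here is unlikely to be small. Celecoxib inhibits cellular COX-2 at around 1 μM or below, whereas at roughly 40 to 100 μM it kills many cancer lines through COX-independent effects, including endoplasmic reticulum stress and mitochondrial damage. You would be using several times that, on starved cells, with no albumin to bind this normally highly protein-bound drug. Some may precipitate, but what stays dissolved should still be toxic.

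I would expect most treated cells to round up, detach and die, probably within hours. CXCL10 has to be newly transcribed and translated after interferon gamma is added, so these cells will make little, while the vehicle wells accumulate it for a full day. Your blanks and unstimulated wells won't correct for that, and three passages will simply reproduce it. Dividing by surviving cell number won't rescue a mostly dead culture either.

Run a dose range first, roughly 0.1 to 30 μM, in the same serum-free conditions with interferon gamma. Measure viable cell number in the wells you sample, keep doses that preserve about 90% viability or more, and normalise CXCL10 to cell number. Confirm that prostaglandin E2 falls, and add it back to test whether any effect runs through COX inhibition.

As designed, expect a ratio far below 1, possibly near zero, that mainly reports cell death. It will not tell you the size or even the direction of the regulatory effect.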